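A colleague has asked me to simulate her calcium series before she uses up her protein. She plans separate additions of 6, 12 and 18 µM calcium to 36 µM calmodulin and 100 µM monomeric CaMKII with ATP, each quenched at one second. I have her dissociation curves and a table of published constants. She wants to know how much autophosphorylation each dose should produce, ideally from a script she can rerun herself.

Even her top dose could fill only an eighth of the calmodulin, and she allows just a second. My main decision, then, is to treat loading as a process in time. Assuming equilibrium for fully loaded calmodulin (CaM4) could promise her a hundred times too much product, or worse. Barring the other forms from kinase pushes the opposite way, but only a few times over.

For the reference script, I'll integrate eighteen mass-action species: three N-lobe occupancies times three C-lobe occupancies, free or on kinase. Each dose is a fixed calcium budget. I'll close the thermodynamic cycles and use her curves to set off rates. Then I'll add pairing, with phosphate transfer near 1 per second for CaM4 and 0.05 to 0.1 for a single loaded lobe. Total CaM4 must stay within a quarter of each dose. I should also vary pairing affinity and kinase affinity for calcium-free calmodulin.

Her everyday script can load each lobe's ions together, still kinetically, at the cost of running tens of percent high. All these error sizes rest on models, so she should test one dose first.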